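Exon arrays are meant to detect altered splicing by subtracting a whole gene's expression change from that of each segment, or exon. One pairing of algorithms exaggerates the gene's change, probably by favouring bright probes. Ordinary exons then seem to be skipped whenever their gene becomes more active.

Pigment gain in a mouse ear exposed to ultraviolet light can be judged against the ear's shaded face. However, the deeper skin of that face loses melanin, for unknown reasons, so the comparison overstates the gain.

In both cases, movement in the yardstick is credited to the thing being measured.

**Exercise**

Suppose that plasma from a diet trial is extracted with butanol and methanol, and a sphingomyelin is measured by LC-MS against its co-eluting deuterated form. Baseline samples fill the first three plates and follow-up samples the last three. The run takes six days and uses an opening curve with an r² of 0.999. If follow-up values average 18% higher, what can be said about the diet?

**Solution**

This design also trusts a yardstick to behave alike on both sides of a comparison, and any departure will look like an effect. The sphingomyelin corresponds to the exon or exposed face, and its deuterated form to the gene or shaded face. An 18% rise in their relative response over the week would produce the whole result with no help from the diet. The mechanism need not resemble either example: this ratio can change with time in the run, so that is what the correction must follow.

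No dietary effect is established. Calibration slopes can drift even with a co-eluting labelled analogue, especially for sphingolipids, and neither the cause nor the usual direction is known. Rerun with visits randomised across plates, each carrying a full calibration series and about six pooled quality controls. Fit the series separately, weighted by 1/concentration, and use the acceptable curve closest to each injection. Compare visits only if the corrected controls show no trend or steps and, for discovery work, a coefficient of variation within 25%.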